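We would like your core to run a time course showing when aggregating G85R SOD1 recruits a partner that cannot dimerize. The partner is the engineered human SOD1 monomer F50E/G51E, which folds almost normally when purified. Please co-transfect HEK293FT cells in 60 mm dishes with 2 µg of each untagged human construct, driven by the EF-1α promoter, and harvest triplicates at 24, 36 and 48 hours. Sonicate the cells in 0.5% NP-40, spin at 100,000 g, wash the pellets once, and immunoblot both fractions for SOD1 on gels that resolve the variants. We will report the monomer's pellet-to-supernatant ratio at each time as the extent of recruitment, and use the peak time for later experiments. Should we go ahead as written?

The pellet-to-supernatant ratio measures recruitment only if the monomer would stay soluble without G85R, and every dish in this design contains both.

Several possible problems are already reasonably covered. Untagged constructs avoid tag-driven aggregation, resolving gels prevent G85R from being counted as monomer, and sonication in detergent followed by washing should limit soluble carryover. Inability to dimerize does not preclude recruitment, since aggregation can proceed through non-native contacts.

The weak point is the inference from purified protein. Nearly normal folding in a tube does not establish solubility during strong EF-1α-driven expression at 37 °C. Newly made SOD1 must acquire metals and form its disulfide, and overexpression can outrun that maturation. Dimerization also stabilizes the protein, so immature F50E/G51E might enter the pellet by itself. That signal could rise with time, reproduce across triplicates and look exactly like recruitment. Soluble endogenous SOD1 would offer no reassurance, because it retains its dimer interface.

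The ratio could also rise because soluble monomer is degraded while a fixed amount of insoluble protein persists. The apparent peak might then fall after recruitment has stopped.

The experiment should therefore go ahead with one added arm: 2 µg of monomer plasmid plus 2 µg of empty vector, in triplicate at all three times. Pellet and supernatant amounts should also be reported separately, so that unequal expression or a shrinking soluble pool is visible. The time to carry forward is the one with the largest G85R-dependent excess of insoluble monomer, recognizing that a maximum at 48 hours is only the best time sampled.

Some monomer may well pellet on its own, although how much is uncertain. If it pellets equally in both arms, this assay will not have shown recruitment, and the original design would certainly have been unable to reveal that.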